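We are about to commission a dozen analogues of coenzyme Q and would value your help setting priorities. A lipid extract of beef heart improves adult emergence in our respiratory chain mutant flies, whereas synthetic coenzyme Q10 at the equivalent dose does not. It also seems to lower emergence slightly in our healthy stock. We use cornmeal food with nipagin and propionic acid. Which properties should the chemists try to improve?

Hold the order until you know whether the parent compound needs improving. The dip in your healthy stock suggests that the preparation carries a cost. Nipagin can injure mitochondria, and your mutants may be unable to bear both burdens, even though the extract helps on identical food. Your chemists could spend months solving a problem created by the recipe.

Make two fresh foods that differ only in nipagin. Divide each into unsupplemented, Q10 and extract portions, keeping your present dose and vehicle. With both genotypes, that gives twelve conditions. Seed at least five vials per condition with 25 first-instar larvae each, and log contamination.

Within each food, subtract unsupplemented emergence from Q10 emergence. The nipagin-free benefit minus the benefit on your current food measures masking. Estimate its uncertainty from the vials, and add more if the answer is unclear.

Should Q10 now rescue, compare it with the extract and reconsider whether you need analogues. Otherwise, look into purity, dose, uptake and combinations. I am extrapolating from a single different mutant, but finding out takes only one fly generation.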